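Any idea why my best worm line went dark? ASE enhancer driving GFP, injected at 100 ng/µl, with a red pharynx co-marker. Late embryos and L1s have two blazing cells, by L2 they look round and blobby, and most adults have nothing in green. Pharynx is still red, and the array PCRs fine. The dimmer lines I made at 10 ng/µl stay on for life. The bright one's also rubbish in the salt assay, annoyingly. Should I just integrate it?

Don't integrate it. Your best bet is that the array is damaging or killing the ASE neurons. Blazing cells that round up and vanish, together with poor salt chemotaxis, point to toxicity from too much GFP or too many enhancer copies. Integration would probably preserve the problem, and the red pharynx and PCR only show that the array is still there.

There are two possibilities worth separating:

- The cells are dying, which fits the blobby shape best. Follow a few animals from L1 to L3 by DIC, looking for swollen cells, corpses or missing nuclei.
- The cells survive but lose their identity, because the enhancer copies soak up a factor such as CHE-1. The nuclei would remain while ASE markers fade. Crossing in a pan-neuronal nuclear marker helps you find them. If you need to confirm this, inject the enhancer without GFP at the same dose.

Either way, use the 10 ng/µl lines. Check two or three in the salt assay alongside wild type, and include non-red siblings from the bright line, which should behave normally if the array is responsible.

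If you need a stable strain, integrate a dim line that behaves normally and outcross it four to six times, or make a single-copy insertion by MosSCI or CRISPR. For more signal, try mNeonGreen or a nuclear-localised reporter at low dose.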